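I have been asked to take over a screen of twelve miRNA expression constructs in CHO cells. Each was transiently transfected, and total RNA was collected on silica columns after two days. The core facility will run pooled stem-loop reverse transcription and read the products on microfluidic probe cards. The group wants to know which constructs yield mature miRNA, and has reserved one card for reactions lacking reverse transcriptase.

What else in these tubes could look like product? Each probably contains plasmid encoding the very precursor being tested, since columns let DNA through. The cards use ordinary stem-loop chemistry, which can detect that DNA despite the probe. Even a construct that makes nothing could pass. The reserved card won't protect me, because most DNA signal appears only when reverse transcriptase is present.

I'll therefore split every preparation. One 5 µg portion gets 4 units of RNase-free DNase I, buffer and 40 units of RNase inhibitor in 20 µL, for an hour at 37°C. Then come EDTA to 5 mM, 10 minutes at 75°C, and ice. Its partner gets everything except DNase. After remeasuring, I'll submit equal inputs for full reverse transcription.

Taking ΔCt as target minus reference, I'll estimate inflation as 2^(ΔCt treated − ΔCt mock). Few assays have been characterized and their susceptibility varies widely, so each needs its own comparison. I'll include the bare plasmids, digested and undigested, to check that digestion removes their signal. Only treated RNA will decide which constructs work.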